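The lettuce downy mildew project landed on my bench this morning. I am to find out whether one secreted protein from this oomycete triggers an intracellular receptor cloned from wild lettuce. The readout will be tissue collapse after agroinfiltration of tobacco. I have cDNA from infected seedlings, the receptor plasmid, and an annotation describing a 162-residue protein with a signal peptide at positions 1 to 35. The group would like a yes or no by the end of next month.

A quick test of residues 36 to 162 could give the group a no for a protein that is really recognised. Signal peptide predictions beyond about 30 residues deserve suspicion, and cutting even four residues too far can lose the response, perhaps by destabilising the protein or removing something the receptor needs. Testing only the intact protein is risky too, since some effectors work only after trimming.

So I will amplify the entire coding sequence and make versions lacking 0, 20, 25, 30 and 35 residues, plus any cut suggested by a second predictor. Removing k residues means placing a start codon before nucleotide 3k + 1 and keeping everything through the native stop. All versions go into one vector and are infiltrated with and without the receptor, beside a known recognised pair.

Repeatable, receptor-dependent collapse with any version supports a yes. This precaution rests on limited fungal evidence, so the comparison itself will show whether it matters for my oomycete. If everything stays green, I will try resistant and susceptible lettuce before answering.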